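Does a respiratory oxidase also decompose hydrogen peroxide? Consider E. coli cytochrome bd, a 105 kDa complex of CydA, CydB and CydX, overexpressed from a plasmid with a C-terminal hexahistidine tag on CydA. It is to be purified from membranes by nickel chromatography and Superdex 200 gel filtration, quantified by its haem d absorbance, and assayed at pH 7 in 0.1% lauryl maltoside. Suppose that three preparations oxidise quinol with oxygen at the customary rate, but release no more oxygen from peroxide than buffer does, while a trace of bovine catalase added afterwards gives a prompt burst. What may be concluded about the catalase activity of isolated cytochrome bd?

I'll start with how much activity could hide in this negative result. The concentrations aren't given, so I'll assume roughly 100 nM enzyme, about 10 µg/mL, and 1 mM peroxide. Just one oxygen molecule per enzyme per second would yield 6 µM per minute, against electrode drift of perhaps 1 µM per minute. Quinol oxidation runs at hundreds of turnovers per second, so I could detect a rate around a thousandth of that.

Could oxygen be consumed as it forms, or the peroxide run out? Without added reductant, any copurified quinol offers roughly one equivalent per enzyme, enough to remove less than a micromolar of oxygen, whereas the peroxide could supply 500 µM. The bovine catalase burst confirms that peroxide remains and that released oxygen registers.

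I also wonder whether the histidine tag disturbs folding or access to the active site. But haem d is present and quinol oxidation is normal, so the complex is assembled and its oxygen site works. The tag would have to abolish nearly all turnover of another small, neutral molecule while sparing respiration. That is unlikely, and nothing here suggests it.

I would conclude that isolated cytochrome bd has no detectable catalase activity at pH 7 in lauryl maltoside, and report an upper limit from the actual enzyme concentration and drift, at the peroxide concentration used. On my rough figures, that is about 0.2 oxygen molecules per enzyme per second. Quinol-dependent reduction of peroxide to water releases no oxygen and remains a separate question.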